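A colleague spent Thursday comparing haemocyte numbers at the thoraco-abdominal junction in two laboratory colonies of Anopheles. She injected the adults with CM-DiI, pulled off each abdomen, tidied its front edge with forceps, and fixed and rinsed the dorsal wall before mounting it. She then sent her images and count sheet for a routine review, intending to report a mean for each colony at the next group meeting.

Review: These means will probably be underestimates. Pulling and tidying both damage flight muscle, allowing it to incorporate CM-DiI and obscure the very cells being counted. Fixing and rinsing cannot be trusted to stop this. She should repeat the work on freshly labelled, undissected adults from both colonies. Each should be immobilised by cold and positioned on a slide with its back uppermost, its wings spread and its thorax uncompressed. She should then score a defined area through the cuticle without delay. Some deep cells may escape detection, but she will avoid creating the masking fluorescence.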